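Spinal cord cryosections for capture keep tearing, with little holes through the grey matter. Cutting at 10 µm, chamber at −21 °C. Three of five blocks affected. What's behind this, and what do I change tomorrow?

My best bet is ice crystal damage from slow freezing. Grey matter is particularly prone to it, and having only three of five blocks affected points to how those were frozen or stored. Cutting too cold may add to the tearing, since −21 °C is on the cold side for unfixed cord. A nicked blade or damaged anti-roll plate is less likely.

Tomorrow, fit a new blade, set the chamber and specimen head to about −16 °C, and equilibrate one good and one bad block for 30 minutes. Cut both slowly at 10 µm, then check them with a quick cresyl violet stain. Rounded or irregular holes throughout the grey matter of only the bad block mean ice damage. Cracks parallel to the blade edge that disappear on warming mean it was too cold. Scores along the cutting direction that move when you shift the blade mean a nick. If the cords are fixed and sucrose-protected, stay near −21 °C, as they soften when warmer.

Existing ice holes cannot be repaired, and thawing and refreezing will make them worse. Trim in 200 to 300 µm if you can spare it, or try another segment, and cut at 14 to 16 µm if your capture system allows. Check RNA from a scraped section before giving up on a block, because it may still suit regional capture. Poor RNA would suggest thawing in storage or delayed collection. For single neurons, favour the two good blocks.

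For future cords, blot off surplus liquid, embed 3 to 5 mm lengths in minimal OCT, and freeze immediately in isopentane thoroughly chilled on dry ice. Let the bath cool again between samples, since a warming bath can spoil the later blocks in a batch. Any fixed cords should sink in 30% sucrose first.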